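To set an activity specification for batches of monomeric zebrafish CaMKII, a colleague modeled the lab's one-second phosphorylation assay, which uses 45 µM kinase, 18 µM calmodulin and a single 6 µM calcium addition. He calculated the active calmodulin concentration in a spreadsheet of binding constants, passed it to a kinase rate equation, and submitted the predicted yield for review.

Most people would likewise start with fully loaded calmodulin at equilibrium, but with scarce calcium and one second, that can inflate phosphorylation roughly a hundredfold. Excluding partly loaded calmodulin from binding offsets this only severalfold, so good batches could fail. He should instead integrate rate equations for zero to two ions on each lobe, free and kinase-bound, conserving calcium. Paired subunits should phosphorylate at about 1 per second when fully loaded, and 10 to 20 times slower with one full lobe. These are model estimates, so he should check a trusted batch before setting the specification.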